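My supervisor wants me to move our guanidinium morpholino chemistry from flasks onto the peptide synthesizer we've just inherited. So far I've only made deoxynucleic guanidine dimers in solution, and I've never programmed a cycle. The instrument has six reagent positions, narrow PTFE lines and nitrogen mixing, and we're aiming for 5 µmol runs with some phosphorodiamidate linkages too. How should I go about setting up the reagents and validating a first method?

Change the base first if your deoxynucleic guanidine procedure uses tetramethylpiperidine. Despite its bulk, it competes with the morpholino NH for the carbodiimide, giving adducts at thiourea plus 107 Da. Use N-ethylmorpholine (NEM), which is tertiary and leaves Fmoc intact even in large excess.

Do the guanidine couplings manually, because precipitated sulfur can block narrow lines, then transfer the resin for automated phosphorodiamidate extension.

- Get one coupling working on polystyrene in dry DCM, which swells it well. Start with about 5 equivalents of monomer, double coupled. Add iodine (6 equivalents), then NEM (50 to 100), then the thiourea, without premixing.
- Assign the positions to deblock, neutralising base, cap and three chlorophosphoramidate monomers. This assumes separate wash lines and swapping monomers as needed.
- Check seal compatibility, filter the solutions, and calibrate deliveries by weighing solvent. Confirm that nitrogen mixing doesn't dry the resin.
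- Make a dimer of each linkage, then a mixed tetramer, checking trityl release and cleaved LCMS. Aim for at least 95% per step. Pilot thioureas other than T and A, or more than four guanidinium linkages.

Keep the chlorophosphoramidate rigorously dry, and wash the resin thoroughly before transfer.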